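Molecular beacons are meant to count transcripts in living cells by lighting up when they bind. At higher doses, however, they can increase both the RNA and its protein, probably by stabilising the transcript. Recounting by another method misses this, and only cells given no beacon reveal it.

Bafilomycin is used to measure autophagy, the cell's recycling system, by halting its final step. It also lifts an initiation signal in fed cells, probably through reactive oxygen species, so that starvation seems to add less than it should. In each case, the procedure that makes measurement possible also moves the quantity measured.

Consider a worked case from cardiac physiology.

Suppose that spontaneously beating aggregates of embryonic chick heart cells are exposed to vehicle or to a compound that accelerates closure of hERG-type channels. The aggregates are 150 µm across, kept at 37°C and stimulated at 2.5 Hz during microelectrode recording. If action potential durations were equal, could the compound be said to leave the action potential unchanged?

Stimulation corresponds to the beacon or the blocker, and the vehicle group is itself a treated baseline. The analogy gives no direction, but human stem-cell clusters suggest one. There, pacing can hide a duration difference, probably by triggering beats before late-diastolic voltage differences emerge. Chick aggregates may do likewise, in which case an active compound would be called inert.

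Unlike a beacon, pacing can't be made innocent by dilution, since any effective pulse sets the timing. First record 1–2 minutes of free beating without holding current. Analyse duration, take-off potential and upstroke velocity, comparing overlapping cycle lengths if the compound slows the rhythm. Next, pace as near 1 Hz as intrinsic beating allows, and tabulate capture, because rapid rates can remove the longest action potentials. Masking should appear as a spontaneous difference that fades on stimulation.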